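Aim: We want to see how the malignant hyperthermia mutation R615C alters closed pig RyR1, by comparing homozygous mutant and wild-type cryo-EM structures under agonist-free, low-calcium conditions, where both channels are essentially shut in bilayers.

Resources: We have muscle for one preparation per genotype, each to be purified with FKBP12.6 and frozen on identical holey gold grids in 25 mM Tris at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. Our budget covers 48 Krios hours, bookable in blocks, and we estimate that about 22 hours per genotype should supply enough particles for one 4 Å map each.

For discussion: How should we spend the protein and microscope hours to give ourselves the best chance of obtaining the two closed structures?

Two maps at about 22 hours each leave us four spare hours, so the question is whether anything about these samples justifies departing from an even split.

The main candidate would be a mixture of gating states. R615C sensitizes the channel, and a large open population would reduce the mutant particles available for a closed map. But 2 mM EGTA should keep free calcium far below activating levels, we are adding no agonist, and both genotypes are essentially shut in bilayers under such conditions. Does that evidence carry over to CHAPS with only a trace of lipid? Two channels can both be silent in a membrane while differing greatly in how firmly they are shut. If detergent favors opening, wild type might stay closed while the sensitized mutant tips mostly open, even without calcium. Our estimate assumes that most good particles enter one map. If only a quarter of the mutant particles are closed, that map would need about 88 hours, so we must find out while we still have protein and time.

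We should freeze grids from part of each preparation and snap freeze the rest in aliquots. We then collect about six hours on the mutant and two on wild type, and pause to classify by the inner helices and gate, since the mutation could move the shell independently. If closed particles are plentiful, we divide the remaining 40 hours according to their yield. If they are scarce, we exchange both reserves into the same alternative detergent and classify a short mutant block before committing the rest.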